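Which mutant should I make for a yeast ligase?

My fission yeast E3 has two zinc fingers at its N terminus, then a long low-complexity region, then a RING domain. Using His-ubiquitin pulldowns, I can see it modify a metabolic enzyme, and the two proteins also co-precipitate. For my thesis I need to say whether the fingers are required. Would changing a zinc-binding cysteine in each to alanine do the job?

Delete both fingers first, cutting where their fold ends and keeping the whole low-complexity region. Cysteine substitutions are likely to leave unfolded fingers attached, which could disable an E3 that manages without them. Keeping only the RING risks the same false answer, because the linker may help bind substrate.

Compare binding and ubiquitylation with wild type at matched expression, including empty vector and inactive RING controls. If the deletion works, the fingers are dispensable under those conditions. If it fails, check self-ubiquitylation and other cut sites before calling them required.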